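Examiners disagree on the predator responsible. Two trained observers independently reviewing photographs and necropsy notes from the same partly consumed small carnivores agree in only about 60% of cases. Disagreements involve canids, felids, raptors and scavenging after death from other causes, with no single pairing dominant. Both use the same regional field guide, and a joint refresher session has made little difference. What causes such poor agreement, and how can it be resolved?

The likeliest cause is that partly eaten carcasses often lack the evidence needed to identify a killer. Feeding signs overlap between species, and scavengers overwrite them. Scattered disagreements that survive retraining suggest missing evidence or forced guesses more than poor skill.

I would tackle it in this order:

1. Improve the evidence. Swab wounds first, and check the mouth for feathers, which a victim may retain after biting a raptor. Have any identified, since prey and scavengers also leave feathers. Then skin the entire carcass, including the head and neck. Photograph the flesh side with a scale, recording haemorrhage and puncture spacing. Add tracks, scene signs and time since death.
2. Separate the decisions. Ask first whether the animal was injured alive, then what injured it, and finally what fed on it. Field guides often blur these questions.
3. Allow uncertainty. Write down minimum criteria for confirmed, probable and undetermined, and permit broad calls such as mammal or bird.
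4. Check accuracy against known cases, such as filmed kills and roadkill exposed to scavengers on camera. DNA helps, but shows contact rather than killing.

To locate the problem quickly, have both observers independently score individual features in about twenty disputed cases. If they see different features, improve the photographs and definitions. If they see the same features but conclude differently, fix the decision rules. If key features cannot be scored, the records are inadequate.

Then retest blind on fresh cases and report kappa alongside percentage agreement. Send remaining disputes to a pathologist, or leave them undetermined.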